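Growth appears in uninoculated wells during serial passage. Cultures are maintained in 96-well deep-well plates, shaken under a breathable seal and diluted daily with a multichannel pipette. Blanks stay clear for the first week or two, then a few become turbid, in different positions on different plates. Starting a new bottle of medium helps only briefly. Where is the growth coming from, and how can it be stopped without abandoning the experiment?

The likeliest source is your own cultures, carried between wells and then propagated by daily transfer. Plate the turbid blanks and check morphology or markers against your strain.

- If it matches, suspect splashing or pipetting. Shake a plate of dye and blanks overnight, then do a mock transfer. Reduce volume or speed if the seal gets wet, spin plates briefly before peeling, and use fresh seals and filter tips without blowing out.
- If it is foreign, suspect the pipette, reservoirs or reused plates. Clean the pipette, use fresh sterile plasticware, and aliquot medium daily.

Restart affected plates from the last clean frozen stocks, in a checkerboard with blanks, and freeze weekly. Without stocks, freeze now and continue. Check neighbouring populations by marker or sequencing, since cross-contamination is invisible in occupied wells.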